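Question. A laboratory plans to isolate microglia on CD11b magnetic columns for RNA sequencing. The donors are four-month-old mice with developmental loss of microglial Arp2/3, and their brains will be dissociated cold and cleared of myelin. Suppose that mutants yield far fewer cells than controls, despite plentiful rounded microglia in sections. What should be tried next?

Model answer. Recovery depends on a single molecule displayed by the perturbed cells themselves. When a perturbation lowers such a molecule, selection favours the least affected cells. In fly larval tissue, for example, a stress reporter fades from cells far into apoptosis, probably because of the death process, leaving survivors looking like the only responders.

Here the missing microglia may be in the flow-through. Pooling more brains would raise the yield while preserving a misleadingly mild expression profile.

After developmental Arp2/3 loss, reactive microglia can remain CD45-low and split into CD11b-high and markedly CD11b-low populations, for unknown reasons. CD11b is thus an unreliable handle, although its effect on bead capture needs checking. Examine input and flow-through by cytometry, gating live CD45-positive singlets without CD3, CD19, Ly6C or Ly6G. Search the CD45-low band, since rounded shape need not mean higher CD45. If CD11b-low cells are escaping, replace the column with fluorescence sorting and sequence both populations.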